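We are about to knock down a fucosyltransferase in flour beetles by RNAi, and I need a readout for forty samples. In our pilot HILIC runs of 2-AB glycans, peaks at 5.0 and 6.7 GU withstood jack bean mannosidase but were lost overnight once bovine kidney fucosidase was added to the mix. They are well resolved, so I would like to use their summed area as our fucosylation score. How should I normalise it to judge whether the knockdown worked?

Validate both peaks with a glucosaminidase-only digest and mass spectrometry before building a score on them. If they lack fucose, a successful knockdown could look like a failure.

Your pilot leaves this open because fucosidase from kidney can include β-N-acetylglucosaminidase at up to about 0.2%. Overnight, it may take off terminal GlcNAc and leave the arm beneath open to mannosidase. Your peak positions also fit fucose-free glycans with one such GlcNAc.

1. Digest pilot material with glucosaminidase and compare it with untreated material. Capped glycans should move from 5.0 to about 4.3 GU and from 6.7 to about 6.2 GU.
2. Establish each intact composition, allowing 146.06 Da for fucose and 203.08 Da for GlcNAc. A half-unit shift with your fucosidase cannot substitute, because losing either sugar gives roughly that.
3. Score only peaks with confirmed fucose, divided by total area in undigested runs. Look among the mannosidase-sensitive peaks too, since core fucose does not protect the arms.

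Contamination remains an inference until your lot removes GlcNAc from a non-fucosylated standard under the pilot conditions, so run that control alongside.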